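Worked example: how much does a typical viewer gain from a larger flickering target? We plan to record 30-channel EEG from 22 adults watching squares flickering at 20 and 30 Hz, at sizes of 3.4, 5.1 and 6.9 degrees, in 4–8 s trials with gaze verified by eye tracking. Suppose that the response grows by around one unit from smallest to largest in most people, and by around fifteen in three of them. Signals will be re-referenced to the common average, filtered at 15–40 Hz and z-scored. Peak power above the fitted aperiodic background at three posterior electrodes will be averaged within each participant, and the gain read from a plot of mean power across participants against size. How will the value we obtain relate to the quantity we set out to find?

A mean across participants weights each person's gain by its size, so a few very large responses can dominate it. The difference between the plotted means for the largest and smallest squares is simply the mean of the individual gains. Z-scoring the signals puts the recordings on a common overall scale, but it does not equalise the power concentrated at the flicker frequency, and averaging electrodes within a person leaves differences between people intact.

Here, 19 people gain about one unit and three gain about fifteen. The plot will show a gain of (19 × 1 + 3 × 15) / 22, or about 2.9 units. Those three people supply roughly 70% of the total.

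The value obtained will therefore be nearly three times the typical viewer's gain. The direction is right, since most people do respond more to the larger target, but the magnitude describes almost nobody in the sample. We should calculate each participant's gain, plot all 22, and report the median, about one unit, describing the three strong responders separately.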